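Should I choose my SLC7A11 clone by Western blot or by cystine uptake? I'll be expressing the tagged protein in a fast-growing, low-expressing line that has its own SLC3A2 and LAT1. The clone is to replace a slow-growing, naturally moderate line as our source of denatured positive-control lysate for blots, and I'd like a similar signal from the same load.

Matching an engineered line to a natural one gives me pause, because an added protein may have to queue for a partner that others use. Added SLC7A11 tends to deliver less uptake per unit of protein, probably because it competes for SLC3A2 to reach the surface. Anyone matching activity should therefore measure uptake and expect to need a stronger band.

Your clone may well have that shortfall, but it matters only if transport matters. You want denatured lysate, in which SLC7A11 is detected whether it came from the surface or from inside the cell.

Choose by blot. Run equal amounts of protein from the clones and the natural line, probe for SLC7A11 at an unsaturated exposure, and keep the closest match in intensity. Then freeze its lysate in aliquots.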